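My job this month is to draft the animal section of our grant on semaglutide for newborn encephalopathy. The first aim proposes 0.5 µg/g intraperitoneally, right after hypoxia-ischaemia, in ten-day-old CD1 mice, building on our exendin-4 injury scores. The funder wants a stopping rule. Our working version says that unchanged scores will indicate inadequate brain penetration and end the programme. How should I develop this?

As worded, our rule would stop work on a drug that protects. The proposed amount suits exendin-4, but semaglutide at that dose leaves scores unimproved and, going by experience at the bench, costs additional pups. Blood sugar falls within half an hour and remains low at 24 hours. I will describe that as a possible reason for the lost benefit, since the link is unproven.

I will instead specify one 0.25 µg/g injection accompanied by oral glucose at 2 mg/g, which averts hypoglycaemia and gives protection close to that of exendin-4. The budget must cover an injured vehicle-plus-glucose group and glucose readings at 0.5, 2 and 24 hours. Mortality and survivors' scores will be reported separately.

The penetration sentence should go. Both drugs raise brain cAMP within 30 minutes in uninjured pups, which indirectly suggests receptor activation.

My new rule will interpret unchanged scores through the glucose readings. Lower values with drug will trigger less drug, more glucose and confirmation of recovery. Equally low values will prompt a review of surgery and feeding. With normal values, we will examine other toxicity, exposure, timing and power, and then decide whether to stop.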